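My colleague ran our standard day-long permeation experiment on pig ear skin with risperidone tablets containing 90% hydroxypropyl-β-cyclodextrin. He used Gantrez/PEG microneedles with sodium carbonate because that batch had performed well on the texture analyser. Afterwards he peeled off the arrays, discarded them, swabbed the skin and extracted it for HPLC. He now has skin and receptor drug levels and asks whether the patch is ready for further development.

Those assays cannot establish readiness, because discarding the arrays and swabbing the skin removed the best evidence of retained fragments. With so much cyclodextrin above it, this hydrogel can lose its tips by 24 hours. Good performance on the texture analyser does not exclude that.

He should repeat the full exposure with four groups. His present gel and citric-acid-crosslinked PVA/PVP should each receive both the risperidone tablet and a version substituting glucose for cyclodextrin. This time he should photograph needles and skin under magnification before swabbing, checking whether plugged holes line up with stumps. For every array, he should divide the number of tipless needles by the original number and multiply by 100.

PVA/PVP and the glucose groups are expected to remain whole, although the evidence is too slight to assume so. Stumps that appear only with cyclodextrin would justify replacing the gel. Stumps with glucose as well would suggest faulty curing, swelling damage or rough removal. Drug levels should influence the choice once he has a pairing that leaves no tips behind.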